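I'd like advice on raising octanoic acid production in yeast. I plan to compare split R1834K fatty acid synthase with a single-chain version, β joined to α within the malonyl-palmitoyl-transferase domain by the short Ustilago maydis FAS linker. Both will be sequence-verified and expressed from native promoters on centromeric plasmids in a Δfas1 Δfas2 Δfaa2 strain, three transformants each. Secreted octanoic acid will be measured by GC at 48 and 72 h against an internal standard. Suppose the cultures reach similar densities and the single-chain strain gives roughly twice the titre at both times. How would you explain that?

Let's follow the octanoate from the enzyme to the GC. We start with two chains that must be made in suitable amounts and find each other, with unpartnered subunits being degraded. Fusion supplies β and α in equal amounts and already joined. Could the linker damage the transferase domain? In principle it could, but that domain is naturally built from the end of β and the start of α, and Ustilago uses this linker in its own single-chain enzyme. Serious damage should also impair growth in a strain with no other cytosolic FAS, whereas we see similar densities and more product.

Next, the growing chain either leaves at C8 or is extended. Fusion could shift that balance, but both enzymes carry the same R1834K substitution and otherwise the same active sites, so a twofold change in specificity is the less likely explanation. The released octanoyl-CoA is then hydrolysed and the acid leaves the cell. Both strains share the same thioesterases and export routes, and deleting FAA2 limits degradation in both. Retention, evaporation and extraction losses should therefore be similar, while the matching ratio at 48 and 72 hours argues against a simple timing difference.

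We should take this as a real doubling of production, most likely because one transcript and one chain give more correctly assembled FAS per cell through balanced expression and easier assembly. Putting α under the β gene's promoter may contribute. The titre does not show that each enzyme works faster, and measuring assembled FAS would test that distinction. We would carry the single-chain construct forward.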